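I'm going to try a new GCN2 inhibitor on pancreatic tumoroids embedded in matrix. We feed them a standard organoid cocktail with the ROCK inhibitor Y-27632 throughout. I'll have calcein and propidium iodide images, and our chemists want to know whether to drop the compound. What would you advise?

Also grow tumoroids without Y-27632, and compare compound with vehicle in each medium, looking closely at the centres. Your cocktail alone could mislead the chemists: in floating patient colon cancer spheres, Y-27632 eliminates core killing by the GCN2 inhibitor TAP20. Findings vary between labs, and that killing isn't established for other inhibitors or embedded cultures, so test yours.

Make sure both vehicle groups thrive, since stalled growth can also hide responses. Follow two negatives by checking TP53 and whether the compound blocks starvation-induced ATF4. Don't drop it on a negative from supplemented medium alone.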